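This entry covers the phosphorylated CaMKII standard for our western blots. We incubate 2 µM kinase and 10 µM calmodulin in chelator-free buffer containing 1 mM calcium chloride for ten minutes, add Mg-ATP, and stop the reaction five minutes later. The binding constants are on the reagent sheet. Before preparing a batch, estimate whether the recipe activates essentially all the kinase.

1. Check the calcium supply and timing. When calcium is scarce and a reaction lasts only seconds, an equilibrium estimate of fully loaded calmodulin can inflate predicted autophosphorylation around a hundredfold. Here calmodulin can take up only 40 µM of the 1,000 µM calcium, and loading finishes before ATP arrives. The usual equilibrium calculation is therefore appropriate.

2. Calculate the fully loaded fraction with the Adair-Klotz equation at about 960 µM free calcium. It will be close to one, giving nearly 10 µM loaded calmodulin. Partly filled forms are too rare to need their own rate equations.

3. Calculate bound kinase as B = [S − √(S² − 4CK)]/2, where C is loaded calmodulin, K is total kinase subunits and S = C + K + Kd. This accounts for the calmodulin used up by binding. With a nanomolar Kd, almost all 2 µM is bound and activated.

4. Prepare the batch as written. Compare it with a longer incubation on the blot, because occupancy alone does not show that phosphorylation has reached its plateau.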